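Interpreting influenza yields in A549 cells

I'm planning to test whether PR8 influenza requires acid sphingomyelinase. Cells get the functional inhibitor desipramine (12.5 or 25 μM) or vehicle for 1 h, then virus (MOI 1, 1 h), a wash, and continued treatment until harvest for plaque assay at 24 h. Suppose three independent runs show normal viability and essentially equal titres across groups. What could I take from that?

The titre reports infectious virus accumulated over 24 hours, and responds to acid sphingomyelinase only if that enzyme limits some step in production. If the enzyme were dispensable, equal titres from healthy cells are exactly what would appear.

Incomplete inhibition could give the same picture. Desipramine accumulates in lysosomes and displaces the enzyme from membranes, leading to its degradation, so some activity survives, particularly early on. However, 12.5 to 25 μM is a normally effective range, loss begins within roughly the pretreatment period, and continued exposure should remove most activity. To hide a requirement, the remainder would have to support a completely normal yield at both doses. That is possible if very little enzyme is needed, especially at entry, but a strong dependence should produce at least a downward trend.

An off-target benefit could in principle cancel a real loss. Yet desipramine's other relevant actions, such as raising endosomal pH and disturbing cholesterol traffic, would tend to hinder influenza. Exact cancellation at two doses is unlikely.

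The reasonable reading is that desipramine does not reduce 24-hour PR8 yield, and that the virus probably does not need normal acid sphingomyelinase activity in A549 cells under these conditions. An activity assay on parallel lysates at infection and harvest would put a number on the inhibition tolerated. An SMPD1 knockout would be needed only for the stronger claim that the enzyme is entirely dispensable.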